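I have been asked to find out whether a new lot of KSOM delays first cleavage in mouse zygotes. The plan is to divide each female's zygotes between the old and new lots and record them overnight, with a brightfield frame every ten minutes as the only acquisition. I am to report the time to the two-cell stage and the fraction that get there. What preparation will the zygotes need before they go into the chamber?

Brightfield is the only channel, so nothing I score depends on a dye labeling the cell. I just need to see one cell become two, and that is easily visible through the zona pellucida.

I would think differently if I were following chromosomes and cortex with SPY555-DNA and SPY620-Actin. Taking the zona off with acid Tyrode's beforehand is reported to make live mouse zygotes much brighter with that combination. If I needed the signal, I would try it, confirm the brightness and normal division, and choose exposures on the stripped cells.

For this job there is no fluorescence to gain. Stripping would only add handling and acid exposure to a test that is supposed to be about the medium.

I will clear the cumulus cells as usual, split siblings between equilibrated drops of the two lots, and record them together. I will take the first frame showing two separate blastomeres as the cleavage time and count those that never divide. The zygotes go into the chamber with their zonae intact.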